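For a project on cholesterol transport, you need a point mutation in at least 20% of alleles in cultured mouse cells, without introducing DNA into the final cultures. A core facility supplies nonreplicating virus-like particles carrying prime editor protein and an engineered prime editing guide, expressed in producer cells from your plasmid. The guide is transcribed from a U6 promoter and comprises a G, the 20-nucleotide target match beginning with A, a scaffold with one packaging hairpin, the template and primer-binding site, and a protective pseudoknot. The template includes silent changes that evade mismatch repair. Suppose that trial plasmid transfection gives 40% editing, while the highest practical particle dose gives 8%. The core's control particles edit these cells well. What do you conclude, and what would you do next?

The plasmid result shows that the guide can install the edit and that edited cells survive reasonably well. The control particles argue against poor entry or a generally defective editor. Mismatch repair is a weak explanation because the template already evades it, and the pseudoknot makes degradation from the 3′ end less likely.

It is tempting to conclude that this edit simply needs longer exposure than particles provide. However, a guide with a correctable handicap would give the same two numbers. Transfection replenishes editor and guide for days, concealing inefficient complexes, whereas particles deliver one limited dose. The control carries a different guide and cannot separate a slow target from a suboptimal construct.

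Poor packaging is one candidate, but the hairpin is present, and nothing stated suggests that one copy is inadequate in this system. Adding more could disturb folding. The template and primer-binding site might also be improved, although the facts point to no particular change.

The 5′ end offers something more specific. The added G makes the spacer 21 nucleotides long. Such a G is customary for U6 transcription and often harmless, but extra 5′ nucleotides can reduce Cas9 activity at some targets, which would matter most when editor is scarce. It is also known that U6 initiates well on A. Both points come from knowledge of these components rather than from the trial. Since this spacer already begins with A, the G is probably unnecessary. Removing it could alter guide abundance, and plasmid transfection could hide either a gain or a loss, so the comparison belongs in particles.

The 8% result therefore does not establish a ceiling for the method. The extra G is the best specific suspect, though far from proven, and reaching 20% by removing it is plausible rather than assured. The next step is to delete that G, leaving the exact 20-nucleotide match starting with A and everything else unchanged, and have the core prepare both versions together for an editing comparison at equal particle doses.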